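Medium that is never replaced is gradually changed by the cells living in it. Breast cancer cultures illustrate this. Left for days, they may scarcely respond to the growth-promoting signal from estradiol, probably because secreted factors pile up. Extra estradiol does little, whereas daily medium changes improve the response.

The longer any culture sits, the less its original recipe tells you about what the cells are experiencing.

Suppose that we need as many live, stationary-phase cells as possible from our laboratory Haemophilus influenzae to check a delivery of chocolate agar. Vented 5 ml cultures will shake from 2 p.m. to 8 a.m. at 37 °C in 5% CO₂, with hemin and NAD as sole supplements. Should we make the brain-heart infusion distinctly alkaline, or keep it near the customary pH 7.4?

These bacteria also remain among their secretions, which in this case include acid. Broth that starts out comfortable probably becomes harmful by morning, leaving less live inoculum than its cloudiness suggests. Unlike the unidentified factors from cancer cells, however, acid can be neutralized, so we can act without changing the medium.

Choose the alkaline broth. H. influenzae grows well from pH 9.0, and its viable count at 18 hours is about four times that from pH 7.5. This rests on one strain background, so verify it on first use.

1. Autoclave 3.7 g of powder in 90 ml of water, and cool.
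2. Titrate to pH 9.0 with 1 M NaOH, make up to 100 ml, and filter at 0.22 µm.
3. Add hemin to 10 µg/ml and NAD to 2 µg/ml, then inoculate promptly.
4. Include pH 7.5 and 8.5 on the first three nights, and retain whichever gives most colonies from the 8 a.m. harvest.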